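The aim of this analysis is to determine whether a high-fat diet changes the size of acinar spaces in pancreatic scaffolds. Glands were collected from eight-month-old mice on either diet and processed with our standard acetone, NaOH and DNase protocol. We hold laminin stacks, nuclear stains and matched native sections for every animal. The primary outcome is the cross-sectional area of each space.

The donors were eight months old, so their matrix was mature. Embryonic and newborn matrix can collapse when its cells are removed and needs a brief EDC crosslink beforehand, but that concern does not apply to these glands. We will therefore analyze the standard scaffolds as prepared. After routine confirmation of cell removal and comparison with native sections, a reader blinded to diet will outline spaces in systematically sampled fields. We will average areas within each mouse and report the difference between diets with its 95% confidence interval.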